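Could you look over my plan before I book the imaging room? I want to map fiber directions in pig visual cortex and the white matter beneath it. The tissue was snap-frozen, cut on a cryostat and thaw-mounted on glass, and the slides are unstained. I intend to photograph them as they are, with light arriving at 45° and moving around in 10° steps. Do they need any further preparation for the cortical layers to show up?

Go ahead as planned. Cortical signal becomes a concern when paraffin-embedded sections are dewaxed, because gray matter orientations then fade into noise. Those sections should be scanned while still in wax. Yours are fresh-frozen, have undergone no dewaxing, and work without paraffin.

Clean the bare glass, set the exposure on your tissue, and keep it unchanged around the full circle. Divide every frame by a blurred, normalized diffuser frame from the same angle. Then locate peaks roughly 180° apart in each pixel and read the orientation as their average, modulo 180°.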